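Anyone splitting ribosomes with EDTA would expect each protein to stay with its subunit. My reading says otherwise: removing magnesium also loosens the RNA, and some proteins fall off. Even a standard marker such as RPS10 then turns up in the light fractions, as though it had never belonged.

The bacterial enzyme formate hydrogenlyase has a similar trouble. Purified without oxygen, under some hydrogen, it keeps its hydrogenase activity but sheds nearly all of one loose subunit, possibly because hydrogen weakens the contact. In both cases, I note, the core survives handling with a piece missing.

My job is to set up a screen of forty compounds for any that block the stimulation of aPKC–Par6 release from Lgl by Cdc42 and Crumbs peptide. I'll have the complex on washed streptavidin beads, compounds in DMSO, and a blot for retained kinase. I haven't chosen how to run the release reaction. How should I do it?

I too will be working with a core that has been through a separation, so its loosest passenger may be gone. Here that is probably ADP, the counterpart of RPS10 and the shed subunit. Neither example tells me what its absence does. That is a fact about this complex: once isolated it mostly acts nucleotide-free, and ATP alone dissociates about 80% in minutes, skipping the slow ADP exit that the regulators seem to assist. A compound could block them completely and still score as inactive.

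Fortunately I can resupply my missing piece. I'll restore the stall with 10 µM ADP and 10 mM MgCl2, starting with a 15-minute incubation. With compounds present, I'll add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then at once 100 µM ATP, and follow release at 16 °C. Screening is an untested use, so I'll first require DMSO controls to show little release with ATP alone and nearly full release with regulators by 15 minutes.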